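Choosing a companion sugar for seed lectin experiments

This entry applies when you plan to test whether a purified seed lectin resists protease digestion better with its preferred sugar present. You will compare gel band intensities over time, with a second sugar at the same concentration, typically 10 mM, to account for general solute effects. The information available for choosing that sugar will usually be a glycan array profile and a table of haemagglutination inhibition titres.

Measure the companion sugar's binding by isothermal titration calorimetry before treating it as inert. Arrays test tethered sugars, and inhibition titres test whether a sugar blocks attachment to red cells. A free sugar can look inactive in both kinds of test and still bind, as galactose does to the lectin PHL, about as tightly as its main ligand. The frequency of this among seed lectins is unknown, so titrate every proposed control.

1. Prepare the protein and sugars in one batch of buffer. Differences between solutions release or absorb heat that can obscure weak binding.

2. Load 50 µM lectin and make twenty 2 µL injections of 20–50 mM sugar at 25°C. This requires no tether or reporter, so binding at other pockets can register.

3. Run the preferred sugar as well. A flat candidate trace means little unless the same protein preparation binds its known ligand.

4. Inject each sugar into buffer and subtract those heats, because dilution alone gives a signal.

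5. Adjust concentrations to end severalfold above Kd, since the approach to saturation defines the fit. For an apparently silent sugar, make sure the concentration in the cell exceeds your working dose.

6. If stoichiometry cannot be fitted, hold it at several plausible values in turn. A Kd that barely shifts does not depend on your guess.

7. Repeat flat titrations at a second temperature, as binding may yield little heat at the first. If both are flat, record no detectable binding over that range.

8. Calculate [sugar]/(Kd + [sugar]) at the highest dose in the digest. This occupancy matters more than whether the affinity sounds weak. At 10 mM, a Kd of 1 mM fills about nine-tenths of the sites, and 50 mM still fills about a sixth.

9. Replace the candidate if occupancy is appreciable. If it is negligible, or binding is undetectable, set up the digests with that sugar.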